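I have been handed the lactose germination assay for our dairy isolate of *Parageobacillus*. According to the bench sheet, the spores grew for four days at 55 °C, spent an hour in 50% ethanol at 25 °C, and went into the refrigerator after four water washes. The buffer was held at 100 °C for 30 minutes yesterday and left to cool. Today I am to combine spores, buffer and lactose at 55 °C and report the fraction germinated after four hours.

Ordinarily I would just follow the sheet, and the flaw in that habit is that inherited protocols can stack two activations. Ethanol or heat alone activates *Parageobacillus* spores, whereas boiling them after ethanol almost erases their sugar response.

Here, though, only the buffer was boiled, and it has cooled. The ethanol is the sole activation these spores have received, so I can run the assay as written. I will incubate them with and without lactose and count grey and dark spores by phase contrast at zero and four hours.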